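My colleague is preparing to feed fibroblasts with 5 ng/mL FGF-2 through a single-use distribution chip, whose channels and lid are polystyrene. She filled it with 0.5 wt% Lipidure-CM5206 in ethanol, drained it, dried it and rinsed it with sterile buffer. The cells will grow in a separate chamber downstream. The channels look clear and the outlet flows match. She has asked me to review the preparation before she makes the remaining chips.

Go ahead with the ethanol coating. The concern about this recipe arises on PDMS, where it can leave protein adsorption almost unchanged. There, 1:9 ethanol/chloroform gives lasting protection, probably by swelling the rubber and trapping the polymer. Her chip is polystyrene, which is routinely coated from ethanol, so that reason to switch is absent and chloroform would attack the channels. She should prepare the rest in the same way, keep the cell attachment surface uncoated, and make the usual check of FGF-2 recovery at the working concentration.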